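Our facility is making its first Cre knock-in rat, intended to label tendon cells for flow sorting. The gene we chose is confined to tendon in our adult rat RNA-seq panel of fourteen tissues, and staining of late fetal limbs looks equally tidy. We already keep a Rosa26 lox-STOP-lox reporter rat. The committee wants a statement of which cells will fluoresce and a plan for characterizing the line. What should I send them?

Tell them that the prediction awaits one more check. Your samples show where the gene is on late in development and in adulthood, but the reporter will mark every cell whose ancestor recombined. In mice, Tnfrsf17 (BCMA) is limited to antibody-secreting cells in adults, and its direct reporter looks correspondingly clean. Nevertheless, it is transcribed briefly in 4- to 8-cell embryos, and constitutive BCMA-Cre lights up the whole animal. I would propose this plan.

1. Gather rat transcriptomes for oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, implantation and early post-implantation stages. Fill gaps by RT-qPCR on staged embryos. Mouse data offer a hint but cannot clear a rat locus.
2. Plot each stage on its own, because averaging dilutes a short pulse. Continue past the blastocyst even if everything so far is negative, since activity around implantation can also mark the entire body.
3. If early transcripts appear, state that widespread or mosaic labeling is a real risk. For sorting, build a direct fluorescent reporter instead. If you later need deletion or fate mapping, consider adult-induced CreERT2, with its own validation and uninduced controls.
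4. If you proceed with Cre, examine the first reporter litter before expanding the colony. Compare tendon, blood, liver and kidney from carriers with those from Cre-negative reporter littermates, and record which parent supplied Cre.
5. Interpret the pattern by genotype. Fluorescence limited to tendon in carriers supports your design. Broad fluorescence only in carriers suggests embryonic activity. Fluorescence in pups without Cre points to recombination in a parent's germline or to maternal carryover.

Be frank with the committee about the uncertainty. The BCMA precedent involves a single mouse line and a sensitive reporter, with timing inferred from separate embryo data. No transcript level is known to predict recombination, so your own cross will be the deciding test.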